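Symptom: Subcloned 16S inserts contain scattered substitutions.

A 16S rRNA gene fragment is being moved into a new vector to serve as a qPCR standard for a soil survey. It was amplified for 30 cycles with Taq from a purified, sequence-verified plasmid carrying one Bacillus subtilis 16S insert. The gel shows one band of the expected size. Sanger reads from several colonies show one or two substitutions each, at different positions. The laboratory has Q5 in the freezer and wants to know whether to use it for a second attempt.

Assessment: Yes, use Q5. Fidelity is a poor guide to enzyme choice when 16S genes are amplified from a mixed community. There, unfinished strands prime on related but different templates and create chimeras, so enzymes have to be compared on measured chimera formation.

This reaction contains one plasmid with one insert. An unfinished strand that anneals to another copy is completed into the same sequence, so a mock community comparison would not inform the choice. Substitutions that differ between colonies point to ordinary misincorporation. Each clone preserves the errors of the molecule it came from, which makes base fidelity the property that matters most.

Remedy:

1. Inspect the chromatograms to confirm that the substitutions are clean peaks in good-quality sequence.
2. Set up a fresh Q5 reaction according to the supplier's instructions, with about 1 ng of the original plasmid. Do not reamplify the Taq product, because its errors would be carried forward.
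3. Recalculate the annealing temperature for Q5 and use its recommended denaturation and extension conditions.
4. Run only enough cycles to obtain a clear band, starting at about 20, and include a no-template control.
5. Check the product size on a gel. If the template came from a Dam-positive E. coli strain, digest it with DpnI, then purify the product.
6. Clone the fragment. Q5 leaves blunt ends, so add an A-tailing step after purification if you are using a TA vector.
7. Pick three or four colonies and sequence each insert completely in both directions.
8. Keep a clone that matches the reference exactly, make a glycerol stock, and prepare the standard from it.

Most inserts should now be correct. If the same substitution turns up in every clone, recheck the primers, the source plasmid and the reference file, since random copying errors would rarely recur at one position.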